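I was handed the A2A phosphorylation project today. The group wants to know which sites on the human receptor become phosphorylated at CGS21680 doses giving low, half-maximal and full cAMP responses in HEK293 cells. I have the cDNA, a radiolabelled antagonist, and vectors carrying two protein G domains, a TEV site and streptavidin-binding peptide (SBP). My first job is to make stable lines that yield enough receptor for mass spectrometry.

Antagonist binding can look perfect on a receptor that signals badly. That matters here, because this cassette on the A2A tail leaves affinity alone but pushes the cAMP EC50 up about 20-fold, probably through poorer Gs coupling. However inviting that long tail looks, I would be assigning sites to the wrong doses.

So I will build protein G, protein G, TEV site, SBP and receptor, in that order, keeping the native stop codon. The N-terminus is short and has no signal peptide, but it carries this cassette with wild-type signalling.

I need about three clones, plus untagged lines matched for Bmax by saturation binding, since spare receptors could disguise weak coupling. One high dose could disguise it too, so I will run whole CGS21680 curves. I want similar maxima and EC50(tagged)/EC50(untagged) near one, within the scatter between clones.

I should also measure surface expression, as some purified receptor will come from the endoplasmic reticulum. Finally, normal cAMP will not prove normal phosphorylation, so I will confirm key sites on untagged receptor.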